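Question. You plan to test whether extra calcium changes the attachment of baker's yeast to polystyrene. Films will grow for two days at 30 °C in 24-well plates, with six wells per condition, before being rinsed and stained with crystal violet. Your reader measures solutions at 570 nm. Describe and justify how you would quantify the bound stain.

Model answer. The target must be moved out of a structure that the treatment may alter. Any transfer can leave some target behind, lowering totals and favouring whichever samples give it up most easily. In water sampling, even prefilters rated far above bacterial size can remove many of the wanted cells, probably by trapping them among fibres.

Here the film could be the trap. If calcium makes it more retentive, an increase in staining would be understated. That is only a suspicion for yeast on plastic, and the direction is unknown.

In pseudomonad films on glass, ethanol can leave treatment-dependent amounts of dye, so close agreement between eluates doesn't establish equal staining. I would elute with 1 mL of ethanol for an hour, then give the same drained wells 1 mL of 10% acetic acid for another hour. I would convert both readings to dye mass, using standards in each solvent, and compare the sums. Ethanol alone would suffice later only if its recovery proved nearly complete or equal between conditions.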